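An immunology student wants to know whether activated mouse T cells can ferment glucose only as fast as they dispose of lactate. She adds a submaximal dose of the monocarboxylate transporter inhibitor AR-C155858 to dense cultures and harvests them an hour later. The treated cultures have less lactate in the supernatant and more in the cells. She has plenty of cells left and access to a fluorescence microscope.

**1. Has she shown that export limits glycolysis?**

She has not. Efflux follows J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out), so when permeability P drops, rising internal lactate can restore it. An early harvest may catch only the lag. Also, the drug or an acidifying medium can lower intracellular pH (pHi), which slows glycolysis directly. A fall of 0.1 unit can cost roughly a fifth of flux, although that figure needs recalibrating for her cells.

**2. What should she measure?**

She needs sustained flux, P and pHi together.

First, she should measure pHi at each dose with calibrated cSNARF1, favouring doses that leave it unchanged.

Second, she should equilibrate dye-loaded cells with 30 mM lactate for about five minutes, then switch rapidly to lactate-free solution, with drug in both. Slow exchange underestimates P. Efflux is the initial rate of pHi rise times intrinsic buffering capacity, obtained by stepwise ammonium removal. Dividing by [H⁺]in[lactate]in gives P, where loaded lactate is 30 mM × 10^(pHi − loading solution pH). She should repeat this after long treatments, since another transporter isoform may appear.

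Third, she should sample output for about 16 hours, starting early, and compare slopes after any lag. Cultures need strong buffering, recorded medium pH, and matched starting pH, buffer, volume and density.

Fourth, because handling washes lactate out, she should confirm build-up indirectly through protein lactylation, validated with lactate-supplemented and galactose-fed cells, and test tolerance to added L-lactate.

**3. How should she interpret the results?**

She should plot relative flux against relative P. A flat relationship indicates compensation, while a proportional decline at constant pHi supports export limitation. If pHi falls, she should vary medium pH without drug and see whether the resulting flux–pHi curve explains the loss. Low-chloride medium raises pHi at fixed external pH, helping separate the two.

The evidence is mixed, so she must check her own cells. Pancreatic cancer lines can compensate, breast cancer and osteosarcoma output can stay low, and lactate itself slows glycolysis in mouse T cells.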